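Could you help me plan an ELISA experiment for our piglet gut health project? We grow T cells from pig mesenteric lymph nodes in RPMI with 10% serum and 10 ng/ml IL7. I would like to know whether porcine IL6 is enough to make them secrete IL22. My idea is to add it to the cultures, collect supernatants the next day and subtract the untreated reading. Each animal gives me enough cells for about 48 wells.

That subtraction could credit IL6 with a response that takes two cytokines. IL7 can amplify IL6 while inducing almost no IL22 itself, so your untreated wells would give no warning. The evidence is limited to a mouse lymphoma line, so test it in your pigs.

Wash the cells thoroughly and prepare everything in IL7-free medium. Restore IL7 to half the wells. Give each half 0, 1, 10 and 50 ng/ml IL6, plus a separate positive control known to induce porcine IL22. Quadruplicates take 40 wells. Keep the low doses, since saturation can conceal synergy.

At 24 hours, measure IL22 and count live cells in every well. Subtract each half's own vehicle mean. A consistently larger increase with IL7 across animals indicates a more than additive response, although an early negative leaves later synergy possible.

Recalculate per live cell and check that the positive control works without IL7. If deprived cells deteriorate, shorten the incubation or use the lowest IL7 dose that sustains them, reporting the response as conditional on IL7.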